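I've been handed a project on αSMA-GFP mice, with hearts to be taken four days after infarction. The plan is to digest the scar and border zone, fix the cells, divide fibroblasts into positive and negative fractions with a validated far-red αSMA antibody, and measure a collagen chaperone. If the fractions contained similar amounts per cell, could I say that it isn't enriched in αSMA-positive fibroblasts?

A null result against a negative fraction makes me pause, since targets that escape a label can make two groups look alike. This reporter invites that on day 4. Its green cells are mostly genuine, but about four fifths of αSMA-positive cells stay dark, probably from a delay, and would swell a GFP-negative tube.

For that to hurt me, though, GFP has to decide where cells go. Here the antibody decides, and it detects the protein that defines my groups. A myofibroblast with no GFP still lands among the positives. I'll run the sort as written, and read similar amounts as no enrichment, within the assay's precision.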